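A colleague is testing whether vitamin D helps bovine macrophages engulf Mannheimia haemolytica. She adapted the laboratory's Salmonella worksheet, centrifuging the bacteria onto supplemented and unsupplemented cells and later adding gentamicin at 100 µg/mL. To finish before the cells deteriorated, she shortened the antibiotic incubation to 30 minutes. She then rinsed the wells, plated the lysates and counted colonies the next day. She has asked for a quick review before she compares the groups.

The main gap is that nothing shows the shortened treatment killed the bacteria outside the macrophages. Any that remained attached were scored as engulfed. In assays of this kind, real recovery can be as little as one bacterium in ten thousand. At that level, extracellular survival of one in a thousand could make a twofold vitamin effect look like 1.1-fold.

Borrowed doses can be far too low. Half an hour can demand around 1 mg/mL for Bordetella bronchiseptica, ten times what she used. The evidence for that number is limited even in Bordetella, and her isolate may need less. I recommend repeating the work in this order.

1. Find the dose first. Put the full inoculum in assay medium without macrophages, and test her present dose alongside 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C. Remove the drug by washing and plate all of each sample. Keep the lowest dose that gives blank plates on repeated runs.
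2. Drop the centrifugation. This organism's leukotoxin injures bovine macrophages, and forced contact can hasten injury. Gentamicin then enters and makes uptake look falsely low. Try about 100 bacteria per cell for an hour as a provisional starting point.
3. Apply the validated dose for 30 minutes, then assay the medium for lactate dehydrogenase. Release above uninfected controls calls for fewer bacteria or less infection time.
4. Wash, lyse with 0.5% Triton X-100 after checking that the isolate tolerates it, and plate. Report 100 × recovered count / input count.
5. Multiply the input by the fraction surviving without cells. Accept the run only if this background is far beneath the lowest recovery.
6. Verify any vitamin effect with microscopy that tells attached from engulfed bacteria, since strong gentamicin might reach both. To detect lysosomal killing during treatment, include 40–100 nM bafilomycin A1 with the antibiotic in duplicate wells and look for higher counts.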